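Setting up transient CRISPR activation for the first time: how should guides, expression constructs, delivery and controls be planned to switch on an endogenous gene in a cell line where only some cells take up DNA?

Use a strong activator with a fluorescent marker and a small guide pool, then enrich for transfected cells so that the rest don't dilute the signal.

1. Design four guides about 50 to 300 bp upstream of the transcription start site, using CRISPick's activation mode. Test them pooled, then individually, since two working guides argue against off-target effects.

2. Start with dCas9-VPR linked to GFP and U6-driven guides. An all-in-one plasmid ensures co-delivery, but separate plasmids make swapping guides easier. SAM is a good fallback, though it needs MS2-modified guides and an extra component.

3. Lipofect about 1 µg of low-endotoxin DNA per well of a 12-well plate at 70% confluence, starting at 3:1 activator to guides by mass. Try nucleofection if uptake is very poor.

4. Sort GFP-positive cells at 48 hours for RT-qPCR, and check protein at around 72 hours. Without a sorter, use a puromycin-resistant version and select for two days from 24 hours.

5. Include untransfected cells, an identically enriched non-targeting control as your baseline, and a validated guide for a readily activated gene such as IL1RN.

If the gene starts out silent, report expression relative to housekeeping genes, because fold change over an undetectable baseline is misleading.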